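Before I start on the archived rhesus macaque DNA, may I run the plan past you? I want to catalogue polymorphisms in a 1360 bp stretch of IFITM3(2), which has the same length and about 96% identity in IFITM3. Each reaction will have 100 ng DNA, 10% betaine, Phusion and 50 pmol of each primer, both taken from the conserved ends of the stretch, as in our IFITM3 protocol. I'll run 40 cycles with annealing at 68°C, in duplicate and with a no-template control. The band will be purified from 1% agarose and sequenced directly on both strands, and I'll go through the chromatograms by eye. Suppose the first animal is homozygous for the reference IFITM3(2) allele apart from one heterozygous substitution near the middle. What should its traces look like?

At first glance, you'd expect clean traces with one double peak near the middle, confirmed on both strands. But that assumes only IFITM3(2) amplifies, and your primers come from the conserved ends and already work on IFITM3. Annealing at 68°C can't discriminate between sites that both match. The products are also the same length, so you'd cut them out together as one convincing band.

How much would that matter? A 4% difference over 1360 bp is roughly 54 positions. With similar amplification, each would show two comparable peaks, just like a heterozygous site. Your real variant would be among them, probably at only about a quarter of the signal, since it is on one of four copies. The duplicates and both strands would agree, and the no-template control would stay blank.

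So expect dozens of double peaks, with the true one easily missed. Before using the archive, place primers in unique flanking sequence or put their 3′ ends on IFITM3(2)-specific bases, then confirm that the positions distinguishing the genes read as single peaks.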